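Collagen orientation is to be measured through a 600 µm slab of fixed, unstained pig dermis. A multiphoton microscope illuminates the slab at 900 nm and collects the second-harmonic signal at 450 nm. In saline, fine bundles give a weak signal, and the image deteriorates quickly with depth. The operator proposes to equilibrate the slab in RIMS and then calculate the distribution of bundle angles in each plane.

Mounting in RIMS is the standard choice, and its drawback is that concentrated iohexol suppresses emission from xanthene labels such as Alexa Fluor 488. For those labels, detected intensity equals original emission multiplied by the fraction surviving in the medium and the fraction escaping the tissue. Protecting the middle factor means exchanging some iohexol for other solutes. This slab, however, is unstained, and collagen itself generates the second harmonic. The dye factor therefore drops out, leaving scattering as the problem to address. Equilibrate in RIMS as proposed, acquire the stack and calculate the angles.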